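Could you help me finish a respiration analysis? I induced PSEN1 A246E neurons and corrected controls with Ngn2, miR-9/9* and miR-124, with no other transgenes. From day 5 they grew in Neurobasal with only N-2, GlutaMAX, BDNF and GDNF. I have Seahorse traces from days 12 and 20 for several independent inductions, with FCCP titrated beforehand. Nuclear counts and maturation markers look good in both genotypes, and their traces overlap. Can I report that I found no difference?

Yes, provided the ordinary analysis agrees with the traces. A negative result in presenilin-mutant neurons is suspect when they were maintained in complete B-27, whose vitamin E, glutathione, catalase and superoxide dismutase may hide reduced spare capacity. Reports on that effect are mixed, and anyone using that supplement should check by comparing it with B-27 minus antioxidants from day 5. Your medium supplies none of those four additives, and you measured through day 20, so go ahead as usual.

First, subtract each well's rate after rotenone and antimycin A from its last baseline rate and from its FCCP rate. Divide the resulting maximal respiration by basal respiration to express spare capacity.

Next, average the wells for each line within each induction. Compare genotypes at each age, treating inductions as the replicates and pairing cultures that were run together.

Finally, give the estimated difference with its confidence interval, so readers can see how large a deficit remains plausible. If the interval spans zero, report no detectable difference for these lines, ages and culture conditions.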